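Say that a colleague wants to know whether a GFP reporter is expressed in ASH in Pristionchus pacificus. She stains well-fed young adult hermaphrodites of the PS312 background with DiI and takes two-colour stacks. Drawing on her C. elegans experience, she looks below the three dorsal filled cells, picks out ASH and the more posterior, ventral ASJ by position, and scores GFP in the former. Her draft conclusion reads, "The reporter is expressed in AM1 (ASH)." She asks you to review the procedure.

The essential step is to locate the filled ASH cell body by position and see whether the GFP lies within it, and she is doing that correctly. Borrowing C. elegans positions causes trouble in the dorsal trio, which looks like ASK, ADL and ASI but in P. pacificus is most likely ADF, ASK and ADL. She uses that group only to orient herself and names none of its members. Position and DiI do identify AM1 (ASH) and AM8 (ASJ) in animals of this strain, sex and stage.

Her routine can be written up as it stands:

1. Collect well-fed young adult hermaphrodites and give them one wash in M9.
2. Stain them in 300 µl M9 with DiI diluted 1:150 (6.7 µM), keeping them at about 23°C for two hours.
3. Remove free dye with two 800 µl washes in M9, and let the animals crawl on OP50-seeded NGM for about 30 minutes.
4. Mount the worms and choose those lying on their sides. Acquire the green and red channels sequentially through the head.
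5. In the red channel, find the two filled amphid cells below the dorsal group on each side. The more posterior and ventral one is AM8 (ASJ), and the other is AM1 (ASH).
6. Score GFP within the AM1 outline in individual optical sections, and record how many of the animals examined show overlap.

Her wording already puts the AM number beside the familiar name, so readers can relate the result to either species. The identification is sound, and where the green signal occupies that filled cell body, she should report expression in AM1 (ASH) as drafted.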